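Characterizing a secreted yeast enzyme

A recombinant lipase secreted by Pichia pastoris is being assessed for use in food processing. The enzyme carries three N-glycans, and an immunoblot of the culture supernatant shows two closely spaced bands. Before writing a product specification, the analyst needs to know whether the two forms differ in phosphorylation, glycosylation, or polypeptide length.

Test phosphatase on the deglycosylated enzyme as well as on the intact one. A doublet can survive phosphatase and PNGase F separately yet collapse with both, so single digests may wrongly suggest clipping. Glycans might obscure a small shift, or glycans or folding might protect the phosphate. The evidence for this effect is narrow, and its frequency is unknown.

Denature the sample, counter the SDS with nonionic detergent, and prepare four matched aliquots: mock, phosphatase, PNGase F, and PNGase F followed by phosphatase. Supply protease inhibitors and the required cofactors, and omit phosphatase inhibitors. Run them together on a gel that resolves the deglycosylated forms.

The last two lanes matter most. If PNGase F alone closes the gap, N-glycans explain it. If closure requires phosphatase, phosphorylation is the probable cause, provided the remaining band holds roughly the combined signal and inactivated phosphatase leaves two bands. Survival of a complete double digest favors cleavage, O-glycosylation, or alternative initiation, although resistant phosphate remains possible.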